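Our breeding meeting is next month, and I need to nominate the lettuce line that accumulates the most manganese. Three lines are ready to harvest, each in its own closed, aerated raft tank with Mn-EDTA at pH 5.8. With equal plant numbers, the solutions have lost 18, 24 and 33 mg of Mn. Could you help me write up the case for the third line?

Analyze the plants before choosing. Between none and over half of depleted manganese can be absent from the crop, even with your chelate and pH, so this ranking might reflect the tanks. Dry, weigh and assay each line's young leaves, mature leaves, stems and roots, then rank by the sum of dry mass times Mn concentration. Do not presume that any shortfall sits in the roots. If results cannot arrive in time, present 18, 24 and 33 mg as undiscounted upper limits and leave the nomination open.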